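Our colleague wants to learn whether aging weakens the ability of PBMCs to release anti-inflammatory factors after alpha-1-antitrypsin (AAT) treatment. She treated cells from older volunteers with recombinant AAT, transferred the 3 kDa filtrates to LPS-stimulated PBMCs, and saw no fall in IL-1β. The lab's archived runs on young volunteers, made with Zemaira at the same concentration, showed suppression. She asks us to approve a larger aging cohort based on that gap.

The gap cannot yet support a cohort, because age and preparation changed together. Filtrate activity tracks free thiol at AAT's only cysteine, Cys232. Zemaira's reducing purification step is expected to uncap this residue, while Prolastin and some recombinant preparations are thiol-poor. Such material would probably give no detectable suppression at any age. Oxidized AAT does work against ATP-triggered release, but that ranking reverses in this assay.

She should first measure both preparations with a fluorimetric thiol assay after buffer exchange. Dividing blank-corrected thiol by protein molarity, about 77 µM for 4 mg/ml, gives a comparable value per molecule.

She should then pilot young and older donors together using one thiol-rich lot, testing the recombinant material in each donor too. Conditioning should be serum-free, with untreated-cell, oxidized-AAT and cell-free AAT filtrates as controls. The thiol association rests on few donors, and this pairing checks it in her own hands.

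Only the suppression and variability obtained with the intended lot should enter the sample size calculation. Approval should wait for those data.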